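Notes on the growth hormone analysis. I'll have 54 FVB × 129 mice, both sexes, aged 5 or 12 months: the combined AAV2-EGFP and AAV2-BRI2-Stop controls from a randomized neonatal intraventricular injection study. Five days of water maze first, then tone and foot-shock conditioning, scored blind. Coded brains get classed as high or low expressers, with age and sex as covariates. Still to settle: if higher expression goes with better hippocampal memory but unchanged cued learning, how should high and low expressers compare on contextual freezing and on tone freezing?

Contextual fear memory depends heavily on the hippocampus, whereas a simple association between tone and shock depends mainly on the amygdala. High expressers should therefore freeze more when returned to the training chamber, and the groups should freeze about equally to the tone in a new setting.

The strain background is what could disturb this. FVB mice carry the rd1 retinal degeneration allele, and poor vision could weaken recognition of the chamber while sparing the response to sound, mimicking a selective hippocampal deficit. But rd1 is recessive, and the 129 parent supplies a working copy, so first-generation hybrids can see. If these animals came from later intercrosses, roughly a quarter could be affected, but they would have to be concentrated in one expression class to create or cancel a group difference. The growth hormone gene is on a different chromosome from rd1, and nothing here suggests such clustering. Mice also recognize a chamber by its smell and floor texture, so contextual freezing depends much less on vision than the water maze does. At most I'd expect some extra scatter.

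The straightforward prediction holds. With age and sex accounted for, high expressers should spend a greater percentage of time freezing in the training context than low expressers, with little or no difference in tone freezing. Similar tone responses would also indicate that both groups felt the shock, learned from it and were equally able to freeze.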